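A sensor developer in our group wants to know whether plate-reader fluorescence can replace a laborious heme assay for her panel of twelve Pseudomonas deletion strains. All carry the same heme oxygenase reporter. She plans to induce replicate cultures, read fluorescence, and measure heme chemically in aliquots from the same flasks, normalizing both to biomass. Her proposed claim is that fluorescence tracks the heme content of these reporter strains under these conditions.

Her claim concerns the accuracy of the readout in cells that carry the reporter. Those cells are therefore the right material for the chemical assay, and sampling both measurements from one flask is the right pairing.

A reporter that degrades heme becomes a problem when someone uses it to infer what a deletion does by itself. It can reverse a mutant's difference from wild type, even without inducer, so that inference needs chemical measurements in matched empty-vector cultures. She is making no such inference. If the reporter changes a strain's heme content, an accurate signal should follow the changed content, and her design tests exactly that. Empty-vector cultures would have no reporter signal to pair with their heme values.

She should take both aliquots at the same time, subtract the appropriate blanks, and keep each assay within its linear range. She can then plot fluorescence against chemical heme and inspect the scatter, looking for saturation or strains that depart from the common curve. I recommend running the experiment as proposed.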